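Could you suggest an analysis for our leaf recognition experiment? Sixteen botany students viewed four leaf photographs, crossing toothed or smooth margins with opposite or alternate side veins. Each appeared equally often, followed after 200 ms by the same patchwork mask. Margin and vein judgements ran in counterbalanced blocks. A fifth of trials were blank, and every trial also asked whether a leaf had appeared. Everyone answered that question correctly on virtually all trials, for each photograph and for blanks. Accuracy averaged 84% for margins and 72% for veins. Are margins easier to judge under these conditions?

In a forced-choice task, an observer who sees nothing must still answer, and that answer can beat chance. This happens when a mask hides some items more often than others and those items share a response. An empty-looking display then becomes a clue in one judgement, while offering no help in a judgement that splits those items.

For two equally frequent categories seen with probabilities a and b, guessing the first on a proportion c of unseen trials adds (c − 0.5)(b − a)/2 to accuracy. Where that is a risk, detection needs to be measured and equalised item by item.

Your students, however, detected every leaf and rejected the blanks at the very interval used for both judgements. Both a and b are essentially 1, leaving almost no unseen trials to exploit. Keep your settings and do the ordinary paired analysis.

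1. Set aside the blanks, and calculate each student's proportion correct for margins and for veins.
2. Check that neither judgement sits at chance or ceiling, which would compress the gap, and look over the errors for each photograph.
3. Subtract vein accuracy from margin accuracy for each student, and plot the sixteen differences, marking which block came first.
4. Calculate their mean and standard deviation, SD. The standard error is SD/4, and the 95% confidence interval is the mean ± 2.13 × SD/4.
5. Report that interval with a paired t test on 15 degrees of freedom. If the differences are strongly skewed, bootstrap over students as a check.

If the interval excludes zero, conclude that margins were easier to judge in these photographs at this timing. The two judgements use different features, so the result may depend on how prominent the teeth and veins are. Extending it to leaves in general would take more photographs.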